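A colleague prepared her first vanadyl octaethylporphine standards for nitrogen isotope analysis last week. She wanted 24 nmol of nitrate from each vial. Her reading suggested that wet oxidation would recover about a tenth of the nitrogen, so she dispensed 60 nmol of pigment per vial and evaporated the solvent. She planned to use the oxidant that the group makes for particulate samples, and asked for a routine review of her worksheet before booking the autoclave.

Taking a recovery from the literature is nearly everyone's first move, but it works only if the reagents match. Poor persulfate yields for this compound probably reflect inadequate base, although the mechanism has not been demonstrated. With ample hydroxide, conversion approaches 100% without ultraviolet light. Her vials would then contain about 240 nmol of nitrate, ten times her goal. She should revise the worksheet as follows.

1. Check the group's oxidant before anything else. It should contain 2.0 g of NaOH and 1.35 g of recrystallized potassium persulfate in 100 mL, giving 0.5 M and 0.05 M, respectively. Persulfate breakdown alone uses up about a fifth of that base.

2. Dispense new portions of 6 nmol into combusted vials, since each molecule supplies four nitrogen atoms, and dry them thoroughly.

3. Set up blanks that pass through every operation. Keep solvent volumes small, because solvent can be the largest source of stray nitrogen.

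4. Prepare matching portions that receive six hours of ultraviolet exposure in dichloromethane before drying. The case for omitting this treatment rests on one laboratory's experience, so a local check is worthwhile.

5. Add roughly 1 mL of oxidant to every vial, screw the caps down, and autoclave. A sensible initial setting is 120°C for 55 minutes.

6. Determine nitrate by chemiluminescence, deduct the appropriate blank, and divide by 24 nmol to obtain the yield. A shortfall should send her back to the alkalinity first.

7. Measure δ15N by the denitrifier method and compare it with an elemental analyzer value for the solid, aiming for agreement within 0.4‰.

8. Stop irradiating this standard if both sets match in yield and δ15N.

Success here would not validate natural extracts, other metal complexes or much larger organic loads. She should continue pretreating those until each passes the same check.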